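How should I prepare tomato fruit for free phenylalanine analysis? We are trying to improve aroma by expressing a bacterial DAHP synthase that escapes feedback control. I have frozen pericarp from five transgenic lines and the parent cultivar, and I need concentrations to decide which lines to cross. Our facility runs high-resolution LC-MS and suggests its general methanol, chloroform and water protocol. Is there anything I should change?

Yes, replace the water with alkaline buffer. Your enzyme can cause a large buildup of arogenate, which becomes phenylalanine (Phe) under even mild acidity. Water partitioning converts roughly half, so you could end up selecting lines for their arogenate. At pH 10, only 1–5% converts.

1. Keep 30–40 mg of frozen powder on ice for an hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline. Ideally include 10 µM ¹⁵N-arogenate, made from prephenate and ¹⁵N-aspartate using prephenate aminotransferase.
2. Spin at 20,000 × g and 4 °C for 5 minutes.
3. Combine 175 µL of supernatant with 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10. This is the change that matters most.
4. Vortex for 5 minutes, spin again, and freeze-dry up to 250 µL of the top layer.
5. Dissolve it in 100 µL of 80% methanol containing 1 mM NaOH.
6. Run zwitterionic HILIC with an acetonitrile/water gradient containing 5 mM ammonium acetate and 0.2% acetic acid.

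Look for two peaks at m/z 164.071 in negative mode. Quantify the one that elutes with authentic Phe. The later one is arogenate converting in the instrument, and its fragments will also look like Phe.

To check the preparation, divide the moles of ¹⁵N-Phe at Phe's retention time by the moles of ¹⁵N-arogenate added, allowing for aliquots and recovery. This fraction should be 0.05 or less. Multiplying it by the original arogenate pool estimates the remaining false Phe. To obtain that pool, correct with ¹⁵N-arogenate recovery, since arogenate recovers at most half as well as norvaline.

The bias can reach sixfold in arogenate-rich Arabidopsis leaves, but that figure rests on little data and may not hold for fruit. Process a second aliquot with water and no NaOH. If Phe rises while arogenate falls, conversion is occurring.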